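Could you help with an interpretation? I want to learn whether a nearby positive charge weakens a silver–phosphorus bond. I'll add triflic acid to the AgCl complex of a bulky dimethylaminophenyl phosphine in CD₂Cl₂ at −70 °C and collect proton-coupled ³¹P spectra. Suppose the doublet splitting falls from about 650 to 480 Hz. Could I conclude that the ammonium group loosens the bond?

No, because you would be assuming that the complex survives a reagent that gives its metal no support. Where binding is reversible and one component can precipitate, that precipitation can drive complete dissociation, and the spectrum then belongs to another compound.

With triflic acid, your complex loses AgCl even at that temperature, and the freed phosphorus takes the proton. The resulting P–H coupling happens to be about 480 Hz, so you would report a weakened bond where none remains. Proton decoupling will collapse that doublet to a singlet.

To keep silver attached, add one equivalent of HCl (0.25 µL of 4 M dioxane solution per µmol) in a dry ice bath. The additional chloride probably holds the metal in a soluble P–AgCl₂⁻ unit beside the ammonium group. Start at −70 °C and warm to between −60 and −50 °C, but no further, since the sample then decays. A broad doublet of roughly 485 Hz that survives proton decoupling shows retained silver. Attribute that reduced coupling to protonation and probable chloride binding together, since this experiment cannot isolate the effect of charge.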